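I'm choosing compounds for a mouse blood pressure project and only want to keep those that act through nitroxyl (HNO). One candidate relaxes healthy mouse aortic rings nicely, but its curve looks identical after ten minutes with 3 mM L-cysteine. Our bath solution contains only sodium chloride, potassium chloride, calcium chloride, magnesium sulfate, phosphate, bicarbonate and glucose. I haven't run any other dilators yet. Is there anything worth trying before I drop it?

Most people would first add more cysteine or shorten the wait, but millimolar cysteine added minutes beforehand is no guarantee. Your recipe has no metal chelator. In such buffer, cysteine can fail to inhibit even the established HNO donor Angeli's salt, so your result cannot yet justify dropping anything.

Put 26 µM EDTA in all your bath solution. Record full curves to the candidate and Angeli's salt side by side, each with and without 3 mM cysteine given five minutes earlier. EDTA restores inhibition in rat mesenteric arteries, but that evidence involves just one donor, so let the positive control tell you whether it suffices in mouse aorta. Repeat that control in any disease group you add.

Look for either a lower plateau or a rightward shift, calculated as 10^(control pEC50 − cysteine pEC50), with confidence intervals.

Keep the candidate if both agents are inhibited, remembering that this falls short of proof because cysteine can inhibit sulfide donors too. Deprioritise it if only Angeli's salt is inhibited. If neither is affected, the assay still isn't working.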